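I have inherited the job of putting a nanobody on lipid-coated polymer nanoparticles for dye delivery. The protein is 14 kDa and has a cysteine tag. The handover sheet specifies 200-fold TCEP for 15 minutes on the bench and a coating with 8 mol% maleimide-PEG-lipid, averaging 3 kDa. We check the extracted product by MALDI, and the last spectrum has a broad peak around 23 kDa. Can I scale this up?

I get (23 − 14) / 3 = 3 lipids per protein, and the tag explains only one. TCEP has probably opened the buried disulfide too. A polymer core would not stop the dense maleimide coating from catching those thiols, so I should hold off, however complete the coupling looks.

I will try 5 minutes of reduction, and separately 15 on ice, desalting straight away. The coating will get 4 mol% each of maleimide- and methoxy-PEG-lipid. These settings may not transfer exactly, so I need to see a dominant 17 kDa peak, plus little free protein on a gel before cleanup.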